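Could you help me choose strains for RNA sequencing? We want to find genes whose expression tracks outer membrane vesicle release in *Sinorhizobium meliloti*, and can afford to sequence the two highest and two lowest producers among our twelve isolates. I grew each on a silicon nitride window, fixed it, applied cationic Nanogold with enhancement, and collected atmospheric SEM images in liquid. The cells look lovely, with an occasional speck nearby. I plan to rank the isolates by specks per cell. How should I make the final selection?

Recount with a membrane counterstain before you commit the sequencing budget. Gold can render cells sharply yet miss vesicles, probably by depositing too little metal on them, so an apparent low producer could be your highest.

1. Prepare replicate dishes through enhancement, then wash with 0.15 M cacodylate containing 2 mM calcium chloride, pH 7.4.
2. In a fume hood, give them 20 minutes in that buffer with 2% osmium tetroxide and 1.5% potassium ferricyanide. Wash with distilled water after this and every later stain.
3. Use filtered 1% thiocarbohydrazide for 20 minutes, then 2% aqueous osmium tetroxide for 30.
4. Follow with 2% uranyl acetate overnight at 4 °C and 0.4% lead citrate for 2 minutes.
5. Image at 30 kV under about 10 mg/mL glucose.

Evidence for this stain is qualitative and from another species, so check that purified vesicles appear, and stain medium alone to recognize precipitates. Rank by vesicles per cell, then confirm your four candidates in supernatants, because the images capture only material near the film.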